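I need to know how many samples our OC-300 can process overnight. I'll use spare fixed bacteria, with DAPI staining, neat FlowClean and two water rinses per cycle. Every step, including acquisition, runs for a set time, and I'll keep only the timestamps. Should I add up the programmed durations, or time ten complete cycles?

Cell density might seem to affect the timing, but you acquire for a fixed period.

You do have cells being stained in a path just washed with concentrated cleaner. That can distort their fingerprints, probably because some survives the rinses, and it's the reason people who need those patterns dilute FlowClean to 1%. It may well happen to your cells. To mislead you, however, it would have to reach the quantity you're measuring, and a distorted sample takes just as long as an intact one.

Time the ten cycles, since that includes valve movements and software pauses that a sum could miss. The neat wash can stay for this job.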